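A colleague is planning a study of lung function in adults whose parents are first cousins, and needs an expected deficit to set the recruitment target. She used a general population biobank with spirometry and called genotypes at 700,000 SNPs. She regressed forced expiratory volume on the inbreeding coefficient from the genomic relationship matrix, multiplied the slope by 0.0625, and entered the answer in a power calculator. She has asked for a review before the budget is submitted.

Arrays mainly measure common variants, while the recessive alleles behind inbreeding depression seem to be mostly rare. Long runs of homozygosity (ROH) capture those alleles because the whole segment is inherited twice from one ancestor. Her coefficient, F_UNI, also counts chance matches elsewhere, which dilute the slope:

β_UNI ≈ β_ROH × var(F_ROH)/var(F_UNI).

Dilution is greatest in outbred cohorts, however large. If the ratio is one half, her expected deficit is halved and her recruitment target roughly quadrupled. She should redo the estimate as follows.

1. Keep called autosomal genotypes, separated by ancestry and array. Drop SNPs below 5% minor allele frequency, and SNPs or participants with over 3% missingness. Neither impute nor prune for linkage disequilibrium.
2. Run PLINK with `--homozyg --homozyg-window-snp 50 --homozyg-snp 50 --homozyg-kb 1500 --homozyg-gap 1000 --homozyg-density 50 --homozyg-window-missing 5 --homozyg-window-het 1`.
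3. Obtain F_ROH by dividing each participant's summed ROH kilobases by 3,000,000.
4. Regress expiratory volume on F_ROH, age, sex and at least ten principal components. Confirm linearity across F_ROH bins before extrapolating.
5. Multiply the slope and its confidence limits by 0.0625, and calculate recruitment for each. The slope's standard error is about residual SD/(√N × SD(F_ROH)), so the range may be wide.
6. Test the choice of estimator, since findings differ between laboratories. Get F_UNI from `--ibc`, compare the slope ratio with the variance ratio, and fit both coefficients together. F_ROH should dominate if rare alleles are responsible.
7. Jointly fit the fractions in 1.5–5 Mb runs and longer runs, plus outside homozygosity (roughly the `--het` coefficient minus F_ROH). Expect similar run slopes and little outside. An effect limited to the longer runs may be social confounding.
8. Try adjusting for education and religiosity, bearing in mind that inbreeding may affect education. If siblings are very plentiful, estimate the slope within families too. Confounding may modestly inflate the population slope, so budget some margin.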